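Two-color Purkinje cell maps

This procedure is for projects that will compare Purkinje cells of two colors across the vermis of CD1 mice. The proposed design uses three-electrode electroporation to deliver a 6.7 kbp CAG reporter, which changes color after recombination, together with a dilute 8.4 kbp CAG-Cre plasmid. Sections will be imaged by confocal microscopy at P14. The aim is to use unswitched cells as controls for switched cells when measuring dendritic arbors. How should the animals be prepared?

A quick comparison of the two colors would mistake a regional difference for an effect of switching. With a small switchable reporter and a larger Cre plasmid, unswitched Purkinje cells concentrate in the posterior vermis, while switched cells dominate anteriorly. A shared promoter does not make plasmids of different sizes label the same cells. The same holds in cortex, where the smaller plasmid also labels deeper neurons even in an equimolar mix.

1. **Match the plasmid sizes.** Add 1.7 kbp of noncoding DNA to the reporter, outside the expression cassette and recombination sites. Matching largely prevents the segregation. Reserve the original pair for projects that want regionally staggered colors.
2. **Keep the DNA on ice and check it uncut on a gel.** This shows whether the preparations are intact and similarly supercoiled.
3. **Use the reporter at 2 μg/μL and titrate each Cre stock.** Begin at 15–25 ng/μL, the starting range for the original pair. Excess Cre causes loss of the unswitched color, so lower the dose if that color is scarce.
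4. **Inject the fourth ventricle at E11.5.** This puts the DNA beside the progenitors that are producing Purkinje cells.
5. **Position both negative electrodes laterally and the positive over the cerebellar primordium.** DNA moves toward the positive electrode.
6. **Apply six pulses at 24 V, each 50 ms long and 1 s apart.** Keep the settings and the titrated mix constant between embryos, because separation also depends on field strength and DNA concentration.
7. **Collect at P14 and compare colors within each brain.** This keeps variation between surgeries out of the contrast. Note each cell's lobule, since arbor shape varies with location.

For the arbor comparison, use the 8.4 kbp version of the reporter with the 8.4 kbp Cre plasmid, at a Cre dose that leaves both colors well represented.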